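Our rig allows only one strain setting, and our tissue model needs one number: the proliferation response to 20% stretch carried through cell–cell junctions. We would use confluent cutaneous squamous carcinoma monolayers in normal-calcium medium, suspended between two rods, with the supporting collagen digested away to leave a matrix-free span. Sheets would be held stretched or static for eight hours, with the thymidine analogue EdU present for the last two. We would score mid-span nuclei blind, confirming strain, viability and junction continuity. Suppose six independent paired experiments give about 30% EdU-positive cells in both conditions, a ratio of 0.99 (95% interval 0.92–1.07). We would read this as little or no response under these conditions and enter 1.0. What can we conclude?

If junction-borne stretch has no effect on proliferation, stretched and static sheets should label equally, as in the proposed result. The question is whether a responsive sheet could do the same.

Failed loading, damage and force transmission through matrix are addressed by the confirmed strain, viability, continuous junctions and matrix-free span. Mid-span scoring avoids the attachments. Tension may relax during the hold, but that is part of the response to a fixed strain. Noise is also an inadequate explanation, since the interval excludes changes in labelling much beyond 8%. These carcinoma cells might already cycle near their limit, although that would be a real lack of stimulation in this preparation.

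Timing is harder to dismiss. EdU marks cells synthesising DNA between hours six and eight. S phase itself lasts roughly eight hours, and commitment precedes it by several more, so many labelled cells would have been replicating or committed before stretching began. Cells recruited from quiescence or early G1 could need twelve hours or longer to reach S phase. Those limits would be decisive if the sheet were dormant or the claim covered days of loading, so they must be weighed against what is actually proposed. A sheet with 30% of its nuclei labelled has a steady supply of cells approaching and finishing replication. If S phase lasts eight hours, a two-hour pulse captures about ten hours' worth of entrants. Halving entry for just the final four hours would remove a fifth of them, giving 24% labelling and a ratio of 0.8. That lies well outside 0.92–1.07, as would a comparable increase. The assay can thus detect even a response that takes half the hold to begin, and anything much slower falls outside the stated conditions.

The attribution to junctions also holds. Masking by growth signals from stretched matrix adhesions is a contested possibility, worth testing when cells sit on a substrate, but the cells scored in this span have no matrix beneath them.

The reading stands as little or no response to eight hours of junction-borne 20% stretch. The value to enter is 1.0, with the interval carried into the model as its uncertainty and the duration noted beside it.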